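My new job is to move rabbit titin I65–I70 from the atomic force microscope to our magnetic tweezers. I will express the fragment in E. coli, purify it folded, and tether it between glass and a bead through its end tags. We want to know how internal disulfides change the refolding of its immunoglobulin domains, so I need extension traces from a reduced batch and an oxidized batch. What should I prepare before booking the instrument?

Above all, I need copper in the oxidation. I will give the affinity-purified protein 1 mM CuCl₂ plus 0.3% hydrogen peroxide overnight at room temperature, keeping EDTA and reductants out as a precaution.

My instinct would be plain peroxide, but the buried cysteines of this fragment form few disulfides that way, even over three days. That happens in the tube, so changing instruments won't spare me. I would be comparing two largely reduced batches. With copper and warmth, I can expect bonds in most domains, though some will still give full-length steps.

My tethers don't use terminal thiols, so I have no need for TCEP. I will remove the reagents by size exclusion and check intact mass and aggregation, since this mixture can damage protein. When I count shortened steps, I must pull hard and long enough to open the reduced domains as well, and leave out delayed rearrangement steps.

The reduced batch can come straight from a fresh purification. I'll book the tweezers to follow the copper incubation and cleanup.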